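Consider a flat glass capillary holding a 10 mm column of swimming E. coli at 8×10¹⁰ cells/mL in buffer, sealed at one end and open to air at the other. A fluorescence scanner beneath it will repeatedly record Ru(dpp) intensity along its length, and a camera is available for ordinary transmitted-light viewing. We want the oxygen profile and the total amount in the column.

Oxygen enters at the meniscus and diffuses a distance L in a time of about L²/D. Cells at density n, each consuming k molecules per second, exhaust a saturation concentration c_sat in a time c_sat/(k·n). Equating these times gives L = √(D·c_sat/(k·n)), roughly 300 µm here. Most of the column will be anoxic.

In confined droplets, such regions hold crowded, immotile cells and lose signal, probably because settled cells scatter light. The quenching law, c = (I₀/I − 1)/K, turns any intensity I below the anoxic standard I₀ into oxygen through the calibration constant K. Should the capillary dim similarly, errors summed over millimetres could swamp the real oxygen.

Therefore locate the end of the swimming zone, b, in bright-field for every scan. For cross-section A, the total is A∫c dx from the meniscus to b, where c should be nearly zero.

Test this scanner with sealed, oxygen-free dye capillaries, one cell-free and one with settled cells as dense as the motionless zone. Unless both convert to zero, stop integrating at b and report the remainder as inferred anoxic.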